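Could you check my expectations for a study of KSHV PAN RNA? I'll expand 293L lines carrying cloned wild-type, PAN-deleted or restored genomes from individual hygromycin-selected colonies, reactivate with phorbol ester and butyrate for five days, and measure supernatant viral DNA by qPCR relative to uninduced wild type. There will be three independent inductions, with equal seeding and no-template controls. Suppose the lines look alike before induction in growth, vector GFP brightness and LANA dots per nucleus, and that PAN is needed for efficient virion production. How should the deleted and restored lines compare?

I'll follow the viral DNA, beginning with the latent episomes. Separately selected colonies could start with different numbers, and a severalfold deficit could mimic a PAN defect. But LANA dots track episome number, and both they and GFP brightness match. With similar growth too, a hidden difference that large is unlikely.

Next, those genomes must reactivate and replicate. Clones can vary in inducibility, which could shift the size of the gap or make restoration imperfect. I see no reason for that variation to erase a substantial requirement for PAN, and recovery in the restored line would argue against an accidental defect.

The DNA then stays in the cells, leaves in particles or spills from dying cells. After five days of phorbol ester and butyrate, some spillage is likely, and qPCR will count it unless the supernatant is treated with DNase before extraction. It could narrow the gap, but to erase it, free DNA would have to dominate and be just as plentiful from the deleted line. That is less likely, since losing PAN should also weaken the lytic programme that amplifies the DNA. Extraction losses should be similar across lines, and dividing by the same uninduced wild-type value preserves their order.

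I therefore expect the deleted line to yield clearly less supernatant viral DNA than induced wild type, though not necessarily as little as uninduced cells, and the restored line to return to about the wild-type level. DNase treatment would let you describe that difference specifically as encapsidated genomes.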